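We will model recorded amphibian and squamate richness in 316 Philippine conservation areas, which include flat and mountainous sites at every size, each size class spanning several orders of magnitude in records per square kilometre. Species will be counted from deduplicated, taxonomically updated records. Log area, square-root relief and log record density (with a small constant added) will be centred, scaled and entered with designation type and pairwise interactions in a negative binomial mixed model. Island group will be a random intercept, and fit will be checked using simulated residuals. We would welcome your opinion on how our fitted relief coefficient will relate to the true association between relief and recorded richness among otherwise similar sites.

The first thing to consider is whether relief varies independently enough of area and record density. In many reserve networks the large sites are also the mountainous ones, and record density has area in its denominator. If these predictors moved almost in lockstep, the model would struggle to divide the association among them, and the relief coefficient would be unstable, with a wide interval.

Your sites do not have that structure. Flat and mountainous sites occur at every size, which supplies the contrast needed to separate relief from area. Record density also spans several orders of magnitude within each size class, so it is far from being a substitute for area. Collectors may favour mountains, but relief would have to predict density very closely to cause trouble, which is unlikely given how patchy collecting is. As a rough guide, even if the other predictors explained half the variance in relief, its standard error would grow only about 1.4-fold. That is manageable with 316 sites, and such correlation widens the interval without biasing the estimate.

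The rest of the design suits the question. Centring reduces the artificial correlation between main effects and their interactions, the negative binomial allows for overdispersed counts, and the random intercept accounts for differences shared within island groups. Simulated residuals should reveal any important misfit. Because your target is recorded richness, incomplete inventories do not separate what you measure from what you want to estimate.

The fitted coefficient should therefore be a sound estimate of the true association, within ordinary sampling uncertainty. With interactions included, it describes the slope at mean log area and mean log record density, for the reference designation if you use treatment coding. Exponentiating it gives the factor by which expected recorded richness changes per standard deviation of square-root relief among otherwise similar sites.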